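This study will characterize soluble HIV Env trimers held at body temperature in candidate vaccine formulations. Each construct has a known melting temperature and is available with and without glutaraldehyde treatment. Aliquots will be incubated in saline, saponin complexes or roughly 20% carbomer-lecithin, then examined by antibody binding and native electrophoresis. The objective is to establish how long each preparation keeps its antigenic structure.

Expected range. Unfixed trimers may lose all detectable binding in carbomer-lecithin by day three, however thermostable, while keeping about half for a week in saponin. Estimates will therefore not be extrapolated from saline or melting temperature. Because supporting evidence covers few trimers, each formulation will be piloted.

Sampling. Carbomer-lecithin will be sampled at 0, 2, 6, 12, 24, 48 and 72 hours, and all arms on day seven. Late samples will be read at the lowest practical dilution, with background readings reported as undetectable.

Endpoints. Retention will equal 100 × response at time t / untreated starting response, within the linear range, calculated separately for a quaternary apex antibody and a CD4-binding-site antibody that also recognizes monomer. Neither will be normalized to the other, because both are expected to fall together. Open-form responses will be reported directly. Their absence cannot establish integrity, so native gels will accompany every sample.

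Interpretation. Fixed and unfixed protein will run side by side. Retained binding by fixed protein will argue against simple assay interference. Rapid decay will not be treated as proof of vaccine failure.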